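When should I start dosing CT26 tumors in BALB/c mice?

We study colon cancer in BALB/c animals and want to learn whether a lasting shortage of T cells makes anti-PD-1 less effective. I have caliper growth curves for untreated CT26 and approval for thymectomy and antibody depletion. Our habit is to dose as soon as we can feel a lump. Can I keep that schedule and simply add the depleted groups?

I would not commit to it yet. A small immunogenic tumor may need so few T cells that depleted mice still respond. Just-palpable MC38 can do this in C57BL/6 mice, hiding a severe deficit.

Begin with anti-PD-1 versus isotype at several sizes, including 100–200 mm³, in both hosts. Laboratories get conflicting results with larger MC38 tumors, and CT26 needs its own check. If some size separates your hosts, use it. If large tumors resist even in shams, try chemoradiotherapy first, which probably releases antigen and makes T-cell expansion limiting.

This recipe has limited support and is meant for MC38, so check tumor take and tolerability, especially as BALB/c mice are more radiosensitive.

1. Inject 200 µg anti-Thy1.2 intraperitoneally, thymectomize a week later, and wait six weeks. Confirm blood T cells below 20% of sham levels.
2. Implant 100,000 cells under the thigh skin, so you can shield the body.
3. At 100–150 mm³ (length × width²/2), randomize each host to anti-PD-1 or isotype. This is day 0.
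4. That day, give all four arms 12 Gy locally and cisplatin once at 4 mg/kg intraperitoneally.
5. Inject antibody at 10 mg/kg intraperitoneally on days 2, 5 and 8.
6. Measure three times weekly until your approved humane endpoint, then test host × treatment × time on log volume in a mixed model.

Try it at small scale first. Shams should show a temporary delay from chemoradiotherapy and a clear extra gain from antibody, which severely depleted mice may lack. Without that sham gain, the comparison tells you nothing. If both hosts gain equally, try a harder setting, and report them all.

For mechanism, sample separate mice on days 6, 9 and 12. Count PD-1-positive and PD-1-negative tumor CD8 cells separately, and get absolute numbers of CD44-positive, PD-1-positive CD8 cells in draining nodes. Totals and percentages can look deceptively normal. Your conclusion will cover blockade after chemoradiotherapy only.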